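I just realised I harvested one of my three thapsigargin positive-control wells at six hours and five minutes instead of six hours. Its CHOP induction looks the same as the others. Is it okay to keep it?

Yes, keep it. Five minutes is about 1.4% of a six-hour treatment, and CHOP is already strongly induced by then, so any timing effect will be far smaller than normal variation between wells. Harvesting a plate often takes that long anyway.

Note the actual time in your lab book and analyse all three wells as planned. Your positive control has done its job, and there is nothing to repeat.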